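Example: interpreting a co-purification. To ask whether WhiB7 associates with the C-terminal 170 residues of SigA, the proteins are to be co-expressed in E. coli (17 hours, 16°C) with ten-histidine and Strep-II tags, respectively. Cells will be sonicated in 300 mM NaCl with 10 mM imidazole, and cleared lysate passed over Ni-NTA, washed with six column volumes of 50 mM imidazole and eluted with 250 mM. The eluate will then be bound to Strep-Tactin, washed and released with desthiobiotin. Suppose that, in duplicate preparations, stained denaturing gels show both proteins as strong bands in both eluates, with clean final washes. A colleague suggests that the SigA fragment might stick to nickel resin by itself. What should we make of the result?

The two columns select for different tags. Ni-NTA captures histidine-tagged WhiB7, while Strep-Tactin captures the SigA fragment. A protein lacking the relevant tag should be washed away at each step unless something holds it there.

Could the fragment have stuck to nickel by itself? The 300 mM salt and 50 mM imidazole wash discourage weak binding, although some proteins survive them. Even if it had, that would explain only the first eluate. On Strep-Tactin, free SigA fragment would bind and free WhiB7 would flow through. Instead, WhiB7 remains through a clean final wash and emerges as a strong band when desthiobiotin specifically releases the Strep-tagged protein. To explain this without association, each protein would have to stick strongly to the other's resin and also be released by that resin's competitor, in both preparations.

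The colleague's suggestion therefore cannot account for the result. We should conclude that WhiB7 and the C-terminal 170 residues of SigA form a complex stable enough to survive two successive affinity purifications.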